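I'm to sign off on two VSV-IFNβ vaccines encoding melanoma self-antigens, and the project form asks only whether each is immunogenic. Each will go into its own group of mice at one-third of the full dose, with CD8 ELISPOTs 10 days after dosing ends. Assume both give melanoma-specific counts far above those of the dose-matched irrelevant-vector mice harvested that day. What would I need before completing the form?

I would hesitate over a blank result at this dose. With VSV-delivered Lcn2 in the liver tumor setting, a response can stay hidden on day 10 and emerge by day 30, so a negative would merit a later harvest and a full-dose retest.

Here, though, both vaccines would already be well clear of their control, and the form doesn't ask how large the responses eventually become. Waiting could not change either answer. I'll attach the background-subtracted day 10 counts and mark both as immunogenic.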